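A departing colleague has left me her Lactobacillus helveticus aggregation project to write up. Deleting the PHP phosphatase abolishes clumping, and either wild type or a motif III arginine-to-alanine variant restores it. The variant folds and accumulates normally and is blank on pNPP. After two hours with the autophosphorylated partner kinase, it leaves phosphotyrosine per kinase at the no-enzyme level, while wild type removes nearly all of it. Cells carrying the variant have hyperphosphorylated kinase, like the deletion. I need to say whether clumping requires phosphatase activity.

Rescue by an inactive enzyme ordinarily means that the protein contributes something besides catalysis. I would distrust that reading if inactivity had been judged only with pNPP or peptides, because some mutants, such as one missing a metal-binding histidine, can fail those assays and still act on the partner kinase.

Here the kinase was itself a substrate. The variant had a long incubation, the fraction of phosphate remaining was about one, and wild type showed that the conditions worked. The cells agree, since clumping returns while the kinase stays as phosphorylated as it is in the deletion. Hidden activity on the kinase therefore does not explain the rescue, and I can use the ordinary interpretation without making more mutants.

I'll put the aggregation data first in the figure, followed by the purified-protein blot and the cellular blot, with folding and abundance in the supplement. The text will say that clumping requires the protein but does not require it to dephosphorylate the kinase, which supports a noncatalytic role. I can start drafting this afternoon.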